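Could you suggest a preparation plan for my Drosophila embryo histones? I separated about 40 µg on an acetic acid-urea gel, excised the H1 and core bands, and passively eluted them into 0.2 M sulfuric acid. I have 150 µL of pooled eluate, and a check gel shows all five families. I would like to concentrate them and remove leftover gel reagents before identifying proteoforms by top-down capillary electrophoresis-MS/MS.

Most people would reach for cold acetone precipitation first, and for your sample that is a sound choice.

The occasion to avoid it is when histones have been eluted into basic buffer containing SDS. Acetone can then leave H1 undetectable and produce a false series of +98 Da forms, most likely because base turns it into reactive condensation products. Since cold and speed do not reliably help, those eluates call for about 25% trichloroacetic acid. Yours came out of the gel into sulfuric acid, so the base needed for that reaction is absent. Go ahead with the ordinary procedure.

1. Spin the eluate briefly to settle any gel fragments, and move the clear liquid to an acetone-compatible 2 mL tube. Save a small aliquot for comparison.
2. Add eight volumes of acetone chilled to −20 °C, about 1.2 mL, and invert several times.
3. Store the mixture overnight at −20 °C in a freezer rated for flammable solvents.
4. Centrifuge at 16,000 × g for 15 minutes at 4 °C. Mark the outer wall of the tube, because the pellet may be hard to see, and withdraw the liquid from the opposite side. Accidentally aspirating it is the easiest way to lose this sample.
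5. Wash away residual acid and urea with two 500 µL portions of cold acetone, centrifuging for 5 minutes after each.
6. Let the pellet stand uncapped in a fume hood until the solvent has evaporated, then dissolve it in LC-MS water.
7. Remove the last traces of acetone in a vacuum concentrator, and reconstitute in your normal electrophoresis sample buffer.
8. Run matching proportions of the saved eluate and the finished sample side by side, as you would after any concentration step.

Once that gel confirms that all five families came through in useful amounts, adjust the concentration for your instrument and inject.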